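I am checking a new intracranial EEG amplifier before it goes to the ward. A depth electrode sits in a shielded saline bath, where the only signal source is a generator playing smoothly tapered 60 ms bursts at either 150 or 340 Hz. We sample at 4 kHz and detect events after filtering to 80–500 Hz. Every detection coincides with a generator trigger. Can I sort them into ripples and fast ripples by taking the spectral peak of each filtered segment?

Your events arise when the generator drives a burst of known frequency through the saline and the amplifier records it. A tapered burst of that length spreads over a few tens of hertz on either side of its center, which leaves both of your spectral peaks comfortably inside the passband. So yes, use the filtered segments.

Filtered peaks mislead when the source also produces oscillations outside the band. In a brain, a strong gamma burst below 80 Hz can leak through, trigger the detector and be called a ripple. Patient recordings therefore need a wider search on unfiltered data. Your bath receives only 150 and 340 Hz, and every detection matches a trigger, so there are no slower events to mislabel.

Take a segment covering each burst, compute its power spectrum, and find the maximum between 80 and 500 Hz. Label it a ripple below 250 Hz and a fast ripple otherwise. Then compare the two counts and the measured frequencies with what you programmed.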